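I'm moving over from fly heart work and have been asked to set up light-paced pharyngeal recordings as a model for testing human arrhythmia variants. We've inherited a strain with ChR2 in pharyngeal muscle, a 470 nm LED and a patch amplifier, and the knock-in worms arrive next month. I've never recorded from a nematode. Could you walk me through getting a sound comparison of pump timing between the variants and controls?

Use electropharyngeograms, which are extracellular suction recordings. Start by practising on your ChR2 strain, and plan to cross that transgene into every knock-in, ideally including a wild-type edited control.

Grow L4s overnight in darkness on OP50 containing about 100 µM all-trans retinal, which ChR2 needs. Under red light, cut heads behind the terminal bulb in Dent's saline, suck the nose into a snug pipette, and record in voltage clamp at 0 mV, sampling at 5 kHz.

Try 35 ms pulses at 1 to 2 mW/mm², stepping from 1 to 6 Hz. No-retinal animals will reveal light artefacts.

Measure from the excitation spike (E) to the large relaxation spike (R) at matched rates, plus the highest rate followed faithfully. R marks corpus repolarisation and can miss terminal bulb changes, so also hand-score E to the small, later r spike at 1 Hz. This won't always reveal more, so check apparently normal variants by filming the bulb's grinder. Compare per-animal values from about 15 worms per genotype, blinded and interleaved over three days.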